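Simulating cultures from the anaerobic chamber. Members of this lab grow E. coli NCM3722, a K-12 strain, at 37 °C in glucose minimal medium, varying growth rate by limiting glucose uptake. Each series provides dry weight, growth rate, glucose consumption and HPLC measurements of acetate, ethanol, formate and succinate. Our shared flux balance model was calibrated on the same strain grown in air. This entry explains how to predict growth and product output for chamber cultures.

1. Plan to replace both ATP maintenance parameters. Their total is J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs. J is about 70 mmol/gDW/h in fast aerobic growth, probably partly because respiratory yield is overestimated. Anaerobically it stays near 20 whatever the growth rate. Closing oxygen alone can therefore leave fast growth a third to a half too low.

2. Collect chamber rates at several growth rates, because a line needs a spread of points. Reserve acetate, ethanol and formate for validation.

3. Block oxygen uptake and fix growth and succinate secretion as measured. Enter measured biomass composition if available, since it determines precursor demand.

4. For each culture, find the J at which minimum glucose uptake equals the observed rate. Fermentative ATP yields are well known, so this constrains J well.

5. Fit slope and intercept against μ, accepting a slope near zero. A rescaled aerobic line would retain the wrong growth dependence.

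6. Make the intercept the maintenance reaction's lower bound, and substitute the slope for the old GAM in the biomass reaction. Edit ATP, water, ADP, phosphate and protons together to conserve mass and charge. Keep ATP that serves as a building block.

7. If your data are pending, try GAM near zero and NGAM near 20, varying both. Do not add the old GAM, since protein polymerization is already covered. Distrust this shortcut at low uptake, as maintenance alone consumes roughly 8 mmol glucose/gDW/h.

8. Validate with the reserved products, because results elsewhere are mixed. Also compare ATP production with precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large excess points to inflated maintenance.

9. Refit for another organism, substrate, electron acceptor or growth limitation. Translation inhibition, for example, gives a different line from carbon limitation.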